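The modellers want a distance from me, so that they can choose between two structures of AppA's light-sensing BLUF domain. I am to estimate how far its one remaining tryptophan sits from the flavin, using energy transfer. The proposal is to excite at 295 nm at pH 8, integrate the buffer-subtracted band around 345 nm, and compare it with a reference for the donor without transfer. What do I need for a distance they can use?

I need the donor's own intensity. Transfer efficiency is E = 1 − F/F0, where F and F0 are donor intensities with and without transfer. Distance is r = R0(1/E − 1)^(1/6), with R0 the distance for half transfer. But this domain, stripped of every tryptophan, still emits substantially at my settings. That light survives buffer subtraction and inflates F, which by itself would make the residue seem too far away.

I will therefore start with buffer, my construct and a tryptophan-free version, matched in protein concentration, pH and settings. A negligible contribution from that version lets me calculate as proposed. Otherwise I will repurify it, and if the emission vanishes, treat both proteins that way and start over.

If it survives, I will track it and the 295 nm absorbance across about pH 6 to 9, avoiding unfolding. Both going up reversibly would support ionized tyrosine as the source. I would then try more acidic buffer, function permitting, and remeasure.

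Remaining background means labelling with 7-azatryptophan. I will wash grown, tryptophan-requiring E. coli three times, withhold tryptophan for 30 minutes at 30 °C, and supply the analogue for 15 minutes. After 30 minutes of cooling at 18 °C, I will add 0.8 mM IPTG. I will read the protein at 380 nm with 310 nm excitation, alongside unlabelled protein, and test its activity. The new donor needs its own F0 and R0.

A modeller asks, "How much can we trust the label, and what if it doesn't work?"

In this domain it gives a clear band where unlabelled protein gives none. It preserves the light-induced shift and dark recovery rate, while slightly altering the flavin spectrum. That does not guarantee every construct. If mine loses function or its unlabelled control emits, I will withhold the distance and ask for another structural method. If it passes, I will send the distance from the label.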